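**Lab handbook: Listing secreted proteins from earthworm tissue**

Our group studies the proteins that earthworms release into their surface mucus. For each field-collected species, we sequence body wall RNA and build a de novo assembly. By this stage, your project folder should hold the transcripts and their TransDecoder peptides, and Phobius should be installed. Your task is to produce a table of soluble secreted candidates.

The usual practice is to keep only first-run Phobius positives. That loses proteins that TransDecoder started too far upstream, whose signal peptides can then be scored as transmembrane helices.

1. Collect negatives with an N-terminal helix, because it may be a displaced signal peptide.
2. Cut each back to the closest methionine preceding the helix, which preserves the hydrophobic core.
3. Run Phobius again, since only a new signal peptide justifies the cut.
4. Flag rescues and compare their starts with homologs, because the procedure's accuracy is unmeasured.
5. Filter last, so that rescued proteins survive.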